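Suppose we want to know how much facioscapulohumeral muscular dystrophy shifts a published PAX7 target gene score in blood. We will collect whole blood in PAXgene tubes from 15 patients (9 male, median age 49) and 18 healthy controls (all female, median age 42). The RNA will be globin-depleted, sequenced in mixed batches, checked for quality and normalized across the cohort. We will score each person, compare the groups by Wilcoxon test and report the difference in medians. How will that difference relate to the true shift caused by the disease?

The difference will reflect the disease together with any effect of sex on the score, so we cannot take it as the true shift. It could be too large, too small or even of the wrong sign.

The reason is that 60% of our patients are male and none of our controls are. Blood expression differs between the sexes, through both sex-linked genes and smaller differences in autosomal expression and cell proportions. Could these average out in a score built from hundreds of genes? They might, but shifts in cell composition move many genes together. PAX7 is also barely expressed in blood, so any disease signal may be modest and easily rivalled. As a rough guide, if men score one unit higher than women, our difference will gain about 0.6 units with no disease effect at all. The seven-year age gap could contribute too, although those ages probably overlap well.

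Mixing batches and normalizing will not remove this biological imbalance, and the Wilcoxon test cannot tell us why the groups differ. We should therefore recruit male controls of similar age and compare within each sex. Failing that, we can compare the six female patients with the 18 controls, allowing for age, which gives a less precise estimate that applies to women. Comparing male with female patients will hint at the size of the problem, but estimating the shift in men requires healthy men.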